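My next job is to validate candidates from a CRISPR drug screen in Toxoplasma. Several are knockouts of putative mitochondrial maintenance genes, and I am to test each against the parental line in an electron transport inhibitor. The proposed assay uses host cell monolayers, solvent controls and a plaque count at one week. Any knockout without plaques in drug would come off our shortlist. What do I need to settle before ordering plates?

Discarding knockouts for blank one-week wells worries me. In atovaquone, a TgMSH1 mutant looks dead then, yet survives severalfold better than its parent when counted on day 12. If my knockouts also produce plaques late, I could discard real hits.

I will pilot extra treated plates, leave the drug on, look for healthy vacuoles on days 5–7 and fix all strains together around day 12. Survival will be 100 × drug plaques / solvent plaques, with controls fixed while countable. Once the timing is confirmed, I will keep candidates that outperform the parent.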